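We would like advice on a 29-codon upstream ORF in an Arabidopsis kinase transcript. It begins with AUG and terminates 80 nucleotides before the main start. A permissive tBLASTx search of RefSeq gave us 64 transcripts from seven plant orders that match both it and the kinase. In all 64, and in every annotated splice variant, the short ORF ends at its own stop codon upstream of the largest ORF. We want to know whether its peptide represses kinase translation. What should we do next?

You can go straight to the usual conservation analysis and reporter assay. Doubt about a uORF's identity arises when some homologous transcripts carry it fused to the main ORF. One then has to compare the fused fraction with that of known regulators, because real regulators can have a sizeable minority of fused forms. Your element is separate in every transcript and isoform, so there is nothing to calibrate. Reading it as an independent uORF is appropriate.

1. Align the peptides and identify the conserved region. Check that this same region is shared by at least three of your seven orders, since permissive searches can return weak matches.

2. Choose one sequence per order, make a codon alignment and calculate pairwise Ka/Ks. A median below 0.5 supports selection on the amino acid sequence.

3. Finish the routine annotation check by searching protein databases with the peptide. A stray fused entry would not change the plan.

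4. Place the native leader ahead of a reporter. Make a matching construct in which the conserved region is frameshifted, with a compensating change that restores the frame before the stop codon. Check that you have introduced no premature stop. This alters the peptide while keeping the uORF's boundaries, whereas removing the AUG would only test whether translating the uORF matters.

5. Transfect each construct alongside a control reporter, using independent replicates. Measure activity and mRNA for both reporters. Divide control-normalized activity by normalized reporter mRNA, so that a change in transcript abundance is not mistaken for a change in translation.

6. Compare the constructs. If the mutant is translated more efficiently, you have support for sequence-dependent repression. If they behave alike, the result is inconclusive, because some peptides act only with a particular metabolite or growth condition.

Until the assay supports a regulatory role, describe the element as a candidate. Conservation and a separate reading frame do not demonstrate function.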